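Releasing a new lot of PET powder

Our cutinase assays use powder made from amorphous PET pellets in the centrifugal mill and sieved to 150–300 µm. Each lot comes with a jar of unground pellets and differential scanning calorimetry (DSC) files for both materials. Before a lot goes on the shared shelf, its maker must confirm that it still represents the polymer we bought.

Only mobile amorphous PET (MAF), which enzymes attack readily, contributes to the glass-transition step. Milling can turn it into resistant rigid amorphous material (RAF) without raising crystallinity.

1. Mill pellets pre-frozen in liquid nitrogen and keep them cold, since frictional heat probably drives the change.
2. Dry powder and pellets at room temperature to avoid annealing them.
3. Scan 5–10 mg triplicates from 0 to 300 °C at 10 °C/min, with heat capacity calibrated. Use the first heating, because melting erases milling history.
4. Extrapolate both glass-transition baselines to the midpoint, avoiding peaks. Divide their gap in W/g by 0.167 K/s to obtain ΔCp. This reveals what crystallinity misses.
5. Calculate MAF = ΔCp/(0.405 J/(g·K)), crystallinity Xc = (melting enthalpy − |cold-crystallization enthalpy|)/(140 J/g), and RAF = 1 − Xc − MAF.
6. Release the lot only if all three match the pellets. Reject a shift from MAF to RAF beyond uncertainty, even at unchanged Xc.

Start with tolerances of three percentage points for Xc and five for the others. These are unvalidated, so refine them from replicate scatter.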